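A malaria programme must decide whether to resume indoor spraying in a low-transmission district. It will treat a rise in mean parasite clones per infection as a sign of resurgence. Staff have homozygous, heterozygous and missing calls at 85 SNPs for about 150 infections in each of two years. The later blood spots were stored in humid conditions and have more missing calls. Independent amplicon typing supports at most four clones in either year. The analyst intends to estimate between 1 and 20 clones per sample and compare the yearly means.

Question 1. How could this plan prompt needless spraying?

With a generous cap, THE REAL McCOIL's categorical method can assign very high counts to single-clone samples lacking any heterozygous calls. Those with many missing or minor-allele calls are especially vulnerable, so the later year could show a false rise. Among 150 samples, three wrongly scored as 16 instead of 1 would add 0.3 to the mean.

Question 2. How should the comparison be set up?

Use the same rule in both years, setting maxCOI to the highest count credibly supported by independent local genotyping. Here that gives 4. Keep the starting value, M0, within it. Tabulate missing, heterozygous and homozygous minor-allele fractions per sample, and distrust high estimates with few heterozygous calls.

Question 3. What would make a rise believable?

It should persist across caps and starting values and come from samples with more heterozygous calls. This check matters because the support for tight caps comes from simulations with known maxima. If samples reaching 4 have heterozygosity supporting more clones, raise the cap, or a real resurgence could be understated.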